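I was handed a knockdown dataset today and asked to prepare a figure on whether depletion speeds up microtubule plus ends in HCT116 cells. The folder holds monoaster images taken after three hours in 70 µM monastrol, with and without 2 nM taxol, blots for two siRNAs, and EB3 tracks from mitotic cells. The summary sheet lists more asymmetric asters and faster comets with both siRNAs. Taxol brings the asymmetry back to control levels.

I would hesitate if aster shape were my only evidence for speed. Taxol-rescued asymmetry can follow the loss of an assembly promoter as well as an inhibitor, so it cannot supply a direction. Here, though, comets were tracked in mitotic cells, and they are faster. The quantity I was asked about has been measured directly, so I can use the asters in the ordinary way, as support.

1. I will confirm from the blots that both siRNAs reduce the protein.
2. I will average comet speeds within each cell and then within each independent experiment, so that many tracks from one cell do not count as separate replicates.
3. I will mask the image names and score every monoaster by one rule, calculating asymmetric asters divided by all asters scored for each condition and replicate.
4. I will compare each siRNA with the control without taxol, and then estimate how much that difference shrinks with taxol, using the taxol-treated control as its reference.
5. I will put the speeds in the first panel and the aster fractions beside them, showing replicate values and uncertainty. The two siRNAs will stay separate, because their agreement supports specificity.
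6. I will check that asymmetry and speed rise together across our replicates. Labs have had mixed results on how reliably those two are linked, and the evidence for exceptions is slim, so our own files are the best guide.

Provided the numbers match the summary sheet, I will write: "Depletion increases mitotic plus-end growth speed and, consistent with this, causes monoaster asymmetry that is rescued by low-dose taxol."

That answers the question. The figure makes no claim about how the protein acts on purified tubulin, so I do not need cold-regrowth or polymerisation experiments to finish it. I can start on the panels now.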